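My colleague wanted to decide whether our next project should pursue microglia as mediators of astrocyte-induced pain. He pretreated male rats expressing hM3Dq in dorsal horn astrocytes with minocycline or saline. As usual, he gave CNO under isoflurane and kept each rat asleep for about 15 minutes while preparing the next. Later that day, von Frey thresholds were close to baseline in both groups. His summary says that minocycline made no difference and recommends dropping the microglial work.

The recommendation does not follow, because the saline group had no hypersensitivity for minocycline to prevent. The likely cause is the anesthesia at dosing. Astrocyte Gq activation appears to strengthen nociceptive synapses when touch and movement accompany its first minutes, and to weaken them otherwise. Microglia are implicated in the strengthening, so he probably never engaged the process he meant to block. Being awake at testing comes too late, and identical anesthesia in both groups does not help.

He should repeat the work with habituated rats, injecting CNO awake and letting them move at once. Cross minocycline or saline with hM3Dq or control vector, and give every rat CNO. Record at least 15 minutes of activity, since a pretreatment that reduces movement could also mislead him.

Test at 1.5, 4.5, 24 and 48 hours. Within each pretreatment, subtract the mean control change from baseline from the mean hM3Dq change. Confirm a drop with saline, then ask whether minocycline shrinks it. Protection would support microglial involvement without proving it, because minocycline is not selective.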